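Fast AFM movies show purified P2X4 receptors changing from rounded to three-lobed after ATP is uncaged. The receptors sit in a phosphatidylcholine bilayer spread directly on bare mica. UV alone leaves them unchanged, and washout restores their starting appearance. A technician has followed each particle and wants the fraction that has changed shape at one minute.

An observed response reflects both the receptor and its mounting. Direct attachment to polylysine can depress that response, perhaps through restraint or ATP binding. These receptors are in a bilayer without that coating, so straightforward counting is appropriate.

Each of N initially rounded receptors contributes one if it is lobed at one minute and zero otherwise. Their sum is n, making the mean f = n/N. Independent outcomes give a standard error of √[f(1 − f)/N]. Score all trackable receptors in unsymmetrized images and report that fraction from the existing movies.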